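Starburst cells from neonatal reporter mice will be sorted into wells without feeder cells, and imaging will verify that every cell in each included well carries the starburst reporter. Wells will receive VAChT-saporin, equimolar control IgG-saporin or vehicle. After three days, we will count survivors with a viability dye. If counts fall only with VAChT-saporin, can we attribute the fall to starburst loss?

Nonspecific saporin toxicity is the obvious objection, and the IgG conjugate covers it. The draft also resembles experiments that credit an immunotoxin's whole effect to its intended target. These can mislead, because staining doesn't establish which living cells die. In neonatal ferret retina, VAChT-saporin can remove horizontal cells as extensively as starburst cells, by an unknown mechanism, so intact retinas need every layer surveyed.

For such confusion to arise, another cell class must be present. These wells hold only starburst cells, so any cells lost are starburst cells, and the attribution is sound for these cultures. Proceed as drafted.

1. Record starting counts and apply the three treatments.
2. Count viable cells after three days.
3. Compare surviving fractions across independent preparations, and report a conjugate-specific fall as starburst loss in culture.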